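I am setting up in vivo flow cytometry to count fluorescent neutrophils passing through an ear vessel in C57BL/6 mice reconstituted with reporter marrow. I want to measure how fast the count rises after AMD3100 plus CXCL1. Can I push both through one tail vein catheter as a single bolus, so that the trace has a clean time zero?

Don't combine them. Simultaneous dosing quickly kills such chimeras, even those with wild-type marrow, whereas staggered dosing does no visible harm. The difference could lie in the timing or in the injection route.

Inject AMD3100 intraperitoneally at 5 mg/kg, record for 20 minutes, and then deliver CXCL1 through the catheter at 40 µg/kg. Findings are mixed across labs, so first try this on your rig with a few mice under constant watch and approved humane endpoints. If they tolerate it, proceed, marking both injections and taking CXCL1 as time zero.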